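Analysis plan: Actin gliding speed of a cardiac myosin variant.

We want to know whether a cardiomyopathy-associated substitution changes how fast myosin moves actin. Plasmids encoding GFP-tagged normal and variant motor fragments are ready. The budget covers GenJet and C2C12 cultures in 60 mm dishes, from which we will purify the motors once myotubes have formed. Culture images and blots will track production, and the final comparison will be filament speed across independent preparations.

Most people would begin with the package instructions, transfecting freshly trypsinized cells in suspension. That leaves few myotubes and little myosin to assay, even with extra cells. Our speed comparison therefore depends on transfecting an intact myoblast layer and starting differentiation the same day.

1. We will seed 600,000 cells per dish and wait about 36 hours for roughly 95% confluence.
2. We will combine 5 µg plasmid with 20 µL GenJet in 500 µL serum-free DMEM and allow 15 minutes at room temperature.
3. Without lifting the cells, we will exchange their medium for a separate 500 µL serum-free DMEM, add the mixture dropwise, and incubate at 37°C for 20 minutes.
4. Each dish will receive 5 mL warm growth medium for 3.5 hours.
5. Following a PBS wash, we will supply 5 mL DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic, replacing it daily.
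6. We will check for elongated myotubes and score five random fields, imaged identically, as fluorescent area times total intensity.
7. We will harvest on day 7, since expression plateaus around then and older monolayers may detach. A Western blot will confirm the product.

We will budget for about a quarter of a microgram of purified myosin per dish, allowing for wide variation. Around half the motors may be inactive and could slow filaments, mimicking an effect of the substitution. Both proteins will therefore undergo two rounds of pelleting with actin and ATP, which leaves active motors in the supernatant. We will then compare mean speeds, treating each independent preparation as one replicate.

These expectations rest on limited work with a single motor fragment. A pilot will establish harvest timing and yield for both constructs before we fix the number of dishes.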